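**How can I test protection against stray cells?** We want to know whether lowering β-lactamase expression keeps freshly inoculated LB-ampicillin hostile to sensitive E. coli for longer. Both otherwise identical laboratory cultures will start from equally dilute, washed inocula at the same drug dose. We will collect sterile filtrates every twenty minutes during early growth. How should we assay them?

**Best answer:** Enzyme carried over in starter medium is the common concern, but washing deals with that.

Your edit has two effects, sparing the drug and reducing the cells' workload, so one might be mistaken for the other. That matters for retention in induced T7 cultures, where the gain can survive omitting ampicillin and probably reflects burden. For burden to mislead in that way, however, carriers must be competing with noncarriers. Your filtrates contain no carriers, and you are asking about ordinary inhibition of sensitive cells.

Use a standard growth bioassay. Seed each filtrate with about 5 × 10⁵ sensitive cells per mL, incubate overnight at 37 °C beside the usual growth and sterility controls, and note the last sample that stays clear. Free enzyme passes through filters and keeps working, so seed promptly and treat the times as comparative. Read longer inhibition as better preservation of ampicillin.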